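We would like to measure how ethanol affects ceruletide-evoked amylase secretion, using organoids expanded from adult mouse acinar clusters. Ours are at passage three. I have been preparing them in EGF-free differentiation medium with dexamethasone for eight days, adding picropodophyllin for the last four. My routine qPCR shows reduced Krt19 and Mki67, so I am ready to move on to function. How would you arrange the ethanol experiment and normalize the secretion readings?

Change the preparation before testing ethanol, because a secretion assay depends on cells that make enough enzyme. Both of your drugs act as early triggers. Beyond day 4, dexamethasone depresses Amylase and Cpa1 mRNA, and picropodophyllin depresses at least Amylase. Your two routine markers decline even when maturation is being held back.

Start new wells with 0.2 µM picropodophyllin and 10 µM dexamethasone together, and repeat that feed two days later. On day 4, draw off all the medium and refill without either drug. Do the same on day 6.

On day 8, compare Amylase and Cpa1 with sister wells prepared your previous way. Look for compact, grape-like clusters, and verify that ceruletide raises secretion above baseline.

Once it does, test each ethanol concentration, including zero, with and without ceruletide. Express release as medium amylase divided by the sum of medium and lysate amylase. Report that total too, so that a change in enzyme content is not mistaken for altered secretion. Replicate across mice, and check the main finding in fresh acini, since organoids regain only part of their acinar character.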